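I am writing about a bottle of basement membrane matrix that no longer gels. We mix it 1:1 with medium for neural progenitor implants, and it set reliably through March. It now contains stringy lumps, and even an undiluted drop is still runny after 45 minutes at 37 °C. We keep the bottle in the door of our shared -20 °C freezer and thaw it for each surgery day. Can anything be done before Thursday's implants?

That bottle is very unlikely to recover, so please replace it for Thursday. Repeated thawing, together with temperature swings in the freezer door, has most likely made the proteins aggregate into the lumps you see, leaving too little in solution to form a gel. An undiluted drop should set within 30 minutes at 37 °C, and spinning or filtering out the lumps will not restore the lost protein.

There should still be time if you proceed as follows.

1. Order a replacement today, or borrow an unopened vial or properly stored aliquots. Match the product and formulation, including whether it is growth factor reduced, and check the lot's protein concentration. Your 1:1 mixture should remain above about 3 mg/mL, and preferably at 4 mg/mL or more for implants.

2. Thaw it overnight, buried in ice at the back of a refrigerator, by Tuesday night if possible. Swirl gently to mix.

3. Divide it into single-day aliquots using chilled tips and tubes. Keep Thursday's portion on ice in the refrigerator, and freeze the rest at -80 °C or at the back of a -20 °C freezer without automatic defrost.

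4. On Wednesday, incubate one undiluted 50 µL drop and one mixed 1:1 with your medium at 37 °C for 30 minutes. Both should stay put when tilted, although the diluted one will be softer. If only the undiluted drop sets, retest at two or three parts matrix to one part medium.

5. On Thursday, keep the matrix, cells and delivery syringe cold, and combine them shortly before implanting.

If no replacement passes in time, I would postpone. Fibrin is an established carrier for neural progenitors, but changing carriers partway through a study would confound your comparisons, so it is better suited to a new cohort.

It is also worth flagging any animals implanted from this bottle since March, because weak gelation may have reduced cell retention before the failure became obvious.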